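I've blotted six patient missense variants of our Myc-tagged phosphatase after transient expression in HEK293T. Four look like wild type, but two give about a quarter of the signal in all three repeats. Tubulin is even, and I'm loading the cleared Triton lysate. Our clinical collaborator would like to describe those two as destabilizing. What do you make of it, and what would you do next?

Destabilization is a good bet, but so far you have shown less protein in the Triton-soluble fraction. Those two variants could be degraded faster, or they could be aggregating and leaving with the pellet. Less likely are poor plasmid preps, especially if all three repeats used the same DNA.

I'd check the pellet first. Lyse one well directly in hot SDS sample buffer, separate a matched well into Triton supernatant and pellet, sonicate the total and pellet samples in SDS, and load equal cell equivalents. Use fresh, fully sequenced preps and cotransfect a little GFP, since tubulin says nothing about transfection. Normal totals with more in the pellet mean reduced solubility. In that case, repeat with fivefold less plasmid, because overexpression encourages aggregation.

If totals remain low with equal GFP, run a cycloheximide chase (50 to 100 µg/mL, sampling at 0, 2, 4 and 8 hours), normalizing each variant to its own starting signal. Also try rescue with 10 µM MG132 for six hours. If turnover matches wild type, check mRNA by qPCR after DNase treatment.

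For now, your collaborator can write "reduced soluble protein levels in HEK293T cells." Faster decay would support "reduced cellular stability," while a lower melting temperature for purified protein would show that the fold is destabilized. The other four still need an activity assay before anyone calls them benign.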